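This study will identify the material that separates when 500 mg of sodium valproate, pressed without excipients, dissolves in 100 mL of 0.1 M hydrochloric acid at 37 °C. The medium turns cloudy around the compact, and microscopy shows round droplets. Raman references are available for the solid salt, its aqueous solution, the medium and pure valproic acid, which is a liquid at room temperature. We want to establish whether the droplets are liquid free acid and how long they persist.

A match to a liquid reference can mislead when a drug separates below its melting point. Its droplets are then supercooled and may crystallize into an unreferenced polymorph that retains both the band position and the round shape. Such systems need an independent test of order. Valproic acid, however, is already a stable liquid at room temperature, and this experiment is warmer still. Its droplets have no driving force to crystallize, so ordinary comparison with references will answer the question.

1. We will check the wavenumber calibration against silicon and record the references at 37 °C with the settings used for samples.

2. We will run three vessels, sampling the cloudy liquid and any surface oil at 2, 5, 15, 30 and 60 minutes. Samples will be measured promptly in a covered, warmed cell.

3. We will record pH at each sampling. The hydrochloric acid is in roughly threefold excess, so the bulk should remain acidic, although pH may be higher beside the dissolving compact.

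4. We will focus on five droplets per sample, subtract the medium's spectrum and apply the same baseline correction throughout.

5. Before examining sample spectra, we will choose a band that separates the free acid from both solid and dissolved salt. Repeat measurements of the references will set the matching tolerance.

6. Droplets that match the pure acid will be assigned as liquid valproic acid. Spectra that also contain salt features will be recorded as mixed, since the focal volume can include solution or fragments of the compact.

7. We will report the assignment, pH and presence of droplets at each time, including the last time at which they were seen.

No second harmonic imaging or diffraction is planned, because chemical identity and temperature together settle the physical state.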